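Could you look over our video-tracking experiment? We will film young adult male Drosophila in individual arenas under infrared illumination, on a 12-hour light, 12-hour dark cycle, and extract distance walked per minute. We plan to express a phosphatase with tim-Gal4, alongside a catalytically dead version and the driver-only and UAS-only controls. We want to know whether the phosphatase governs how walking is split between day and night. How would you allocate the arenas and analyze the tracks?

Reserve arenas for four more genotypes: tim-Gal4 driving lacZ, tim-Gal4 driving luciferase, and the UAS-only control for each. In young males, this driver shifts day/night locomotor activity even when the protein it expresses is irrelevant to the clock, while free-running period and rhythm strength show no detectable change. A camera gives you no reason to expect an exemption.

Your parental controls make no Gal4-driven protein, so they miss this effect. The dead phosphatase cannot settle things either. If it shares the shift, that could mean residual catalysis, a binding function or the same artifact.

1. Match genetic backgrounds as far as you can, and film all genotypes together.
2. For each fly, take mean distance per minute over the day (D) and the night (N), and calculate (D − N)/(D + N).
3. Estimate how far each driven line lies from its own parental controls.
4. Compare the phosphatase's shift directly with each reporter's shift.

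Claim a phosphatase-specific role only if its shift stands clearly apart from what lacZ and luciferase produce.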